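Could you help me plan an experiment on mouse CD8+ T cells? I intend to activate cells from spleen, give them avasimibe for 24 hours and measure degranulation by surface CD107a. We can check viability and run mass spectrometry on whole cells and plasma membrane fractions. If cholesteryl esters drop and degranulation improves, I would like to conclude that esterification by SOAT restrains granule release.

Add two sphingolipids to your first run. In activated primary human CD4+ T cells, a non-toxic dose of avasimibe also suppresses glucosylceramide synthase (GCS), sharply lowers plasma membrane hexosylceramide and raises ceramide. Ester and viability measurements would miss this, so find out whether your mouse cells do the same.

1. Treat matched cultures with vehicle or avasimibe at your intended dose for 24 hours. Measure esters, plus hexosylceramide and ceramide in the plasma membrane.

2. Calculate (hexosylceramide/ceramide with drug) ÷ (hexosylceramide/ceramide with vehicle). This cancels differences in membrane recovery. Look at each lipid as well, since either can move the ratio.

3. If hexosylceramide falls, go to step 4 whatever ceramide does. Otherwise, assay GCS by following conversion of NBD-C6-ceramide to fluorescent glucosylceramide in lysates, because galactosylceramide counts as hexosylceramide and can hide a loss. Reduced activity also sends you to step 4. If ceramide alone rises, test SOAT genetically too. If both lipids and enzyme activity hold steady, this confound is unlikely and you can continue with your original design.

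4. Compare degranulation under vehicle, avasimibe, pactimibe and eliglustat in one experiment, measuring both sphingolipids throughout. Pactimibe inhibits SOAT without detectable GCS suppression in activated CD4+ T cells. Use a non-toxic dose that lowers your cells' esters as far as avasimibe does. Eliglustat selectively inhibits GCS, and a GCS knockout can replace it. A match with the GCS inhibitor PDMP would be insufficient, since it also affects ceramide kinase and lysosomal cholesterol in some cell lines.

5. See which control reproduces the change in CD107a. If only pactimibe does, with sphingolipids unchanged, favour SOAT. If only eliglustat does, favour GCS. If both do, follow up both pathways as possible contributors.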